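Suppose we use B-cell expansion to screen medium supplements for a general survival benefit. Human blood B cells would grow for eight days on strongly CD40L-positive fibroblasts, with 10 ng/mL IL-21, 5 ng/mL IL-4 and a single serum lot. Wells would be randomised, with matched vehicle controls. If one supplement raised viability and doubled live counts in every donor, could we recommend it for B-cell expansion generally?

Your improvement would be measured against a baseline that is itself a blend of potent signals. If parts of a blend are at odds, anything that weakens one of them can look beneficial. The gain may then disappear in a recipe that never had the conflict.

Your baseline contains such a pair. On CD40L feeders with IL-21, IL-4 can reduce B-cell survival and numbers at doses as low as 1 ng/mL, and strong CD40L expression amplifies the effect. The proposed explanation, division colliding with DNA breaks from IgE switching, hasn't been tested. A supplement that merely blunted IL-4 signalling might give your result, and you would be recommending that people buy something to achieve what they could get by dropping a cytokine.

Test supplement and vehicle both with and without IL-4, holding IL-21 at 10 ng/mL, and compare absolute live counts and viability on day eight across donors. A broadly useful supplement should also beat IL-21 alone. One that only lifts the IL-4 wells towards that level supports a much narrower claim. For IgE work, where IL-4 must stay, benchmark it on plentiful low-expressing feeders, about 4,000 per 1,000 B cells, which already favour early survival, and check that IgE is preserved. For a screen aimed at cell numbers, take IL-4 out of the base medium.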